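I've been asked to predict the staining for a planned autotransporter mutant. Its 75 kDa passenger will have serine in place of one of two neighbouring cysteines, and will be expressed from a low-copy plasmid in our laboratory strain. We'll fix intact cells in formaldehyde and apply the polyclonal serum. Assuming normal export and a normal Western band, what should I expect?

I'd be predicting binding from presence, across a change that could rearrange the protein. That only works if the binding sites stay exposed. I remember that nerve terminals containing alpha-synuclein can look empty to one antibody, possibly because aggregation covers its site, while an antibody to a distant site still finds protein.

Our lost cysteine might likewise put epitopes out of reach, and I'd wrongly blame export. So I can't promise bright cells. One such substitution can eliminate even polyclonal staining of an exported, functional passenger, probably by changing its conformation. The Western, being denatured, would give no warning.

If they're dark, I'll write "not detected by this antibody". Then I'll shave unfixed cells with 20 µg/mL proteinase K and blot. Losing the passenger while a protease-sensitive periplasmic control survives would show export.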